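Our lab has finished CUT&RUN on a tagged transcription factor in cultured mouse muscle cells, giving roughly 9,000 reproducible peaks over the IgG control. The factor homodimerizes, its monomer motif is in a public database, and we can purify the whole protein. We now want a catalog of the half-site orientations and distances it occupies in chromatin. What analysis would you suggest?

CUT&RUN locates binding, but your catalog will contain only the sites your motif model can recognize. Two subunits pressed together on DNA may read it differently, leaving one half-site unlike the database motif. A search for two copies can therefore overlook the most heavily used dimer arrangement, even with a mismatch permitted.

First, make a baseline table of consensus pairs by orientation and distance, controlling for monomer abundance. Leave blanks at overlaps and gaps of about 0–1 bp as open questions.

Second, and most important, let the protein reveal its complete sites. Put the whole protein through high-throughput SELEX with long random inserts, because an isolated domain may space itself differently. Discover enriched seeds de novo and assemble a matrix from each seed and its one-mismatch relatives. Constrain neither half, and accept multiple matrices per arrangement. Routine discovery on 9,000 peaks may miss these long motifs. Without SELEX, you could orient and align monomer hits, then model subsets with enriched words at fixed flanking positions. That substitute is untested and needs held-out peaks.

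Third, scan your peaks, beginning at p = 0.00001, and take the ratio of real to shuffled hits. Challenge each altered half by substituting its informative bases in the matrix. Look for a severalfold fall in matches, since otherwise the recognizable half could be producing the enrichment alone.

Fourth, rank bound and unbound windows of similar accessibility by their best match. Calculate precision–recall area with monomers only, then with each dimer included. Improvement backs an altered motif, although real conventional dimers may add little. Look closely at peaks with strong dimer but weak monomer scores.

Fifth, catalog the enriched conventional and validated altered arrangements with their matrices. Distrust a relative's matrix if simulated sequences selected with a looser motif give the same enrichment. Run gel shifts with purified protein and a single-site control, especially because an unfamiliar half in cells could belong to another factor.

Support for this approach is narrow and comes from plant MYBs, so these checks must decide your case. Should both learned halves match the monomer, the baseline table ought to be enough.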